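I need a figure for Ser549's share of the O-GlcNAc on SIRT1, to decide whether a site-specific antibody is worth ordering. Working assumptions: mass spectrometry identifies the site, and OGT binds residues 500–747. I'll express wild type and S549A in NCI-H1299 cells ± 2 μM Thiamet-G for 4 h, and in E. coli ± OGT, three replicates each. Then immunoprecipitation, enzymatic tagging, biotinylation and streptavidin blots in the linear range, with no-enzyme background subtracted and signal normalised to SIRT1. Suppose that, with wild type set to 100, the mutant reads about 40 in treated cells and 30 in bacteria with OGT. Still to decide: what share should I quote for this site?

Enzymatic tagging puts a label on each accessible O-GlcNAc, so the linear, background-subtracted signal per SIRT1 roughly tracks total sugar. What disappears in S549A estimates that site's contribution, provided the other sites are modified as before.

Ser549 lies within the OGT-binding region, so could the mutant simply dock the enzyme poorly? That would inflate the share, but it would require one hydroxyl to matter greatly to binding across a region of about 250 residues. This part of SIRT1 is largely disordered, leaving little fold for alanine to upset, and OGT relies heavily on extended backbone contacts. The mutant is also still modified in both systems, and mass spectrometry independently places sugar on Ser549. Loss of the attachment site is much the likelier explanation.

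The drops are 60% in treated cells and 70% in bacteria. I'll quote roughly 60% of SIRT1's O-GlcNAc in Thiamet-G-treated NCI-H1299 cells, with about 70% in the bacterial system as support. That makes Ser549 the major site and a sensible target for the antibody.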